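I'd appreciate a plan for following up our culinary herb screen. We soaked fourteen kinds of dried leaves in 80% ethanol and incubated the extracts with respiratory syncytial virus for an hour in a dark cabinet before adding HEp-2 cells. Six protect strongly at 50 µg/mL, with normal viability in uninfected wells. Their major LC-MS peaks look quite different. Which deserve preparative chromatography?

Choose those with more activity than their pheophorbide A explains. This common product of chlorophyll breakdown can supply an extract's entire effect on enveloped viruses despite dark incubation, while remaining a minor peak.

Quantify it against an authentic standard by HPLC at 650 nm. Titrate that standard with your virus, cells and lighting. For each extract, subtract the protection expected at its pigment concentration (dose times mass fraction) from what you observed, diluting if predictions saturate. Advance the largest differences that exceed uncertainty. Findings elsewhere are mixed, so use your titration to confirm this applies.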